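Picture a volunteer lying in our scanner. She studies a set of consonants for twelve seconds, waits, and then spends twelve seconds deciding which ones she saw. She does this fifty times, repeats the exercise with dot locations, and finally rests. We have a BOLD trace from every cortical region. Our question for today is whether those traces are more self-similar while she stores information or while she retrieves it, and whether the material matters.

Notice those twelve seconds. Phases that brief must be strung together before detrended fluctuation analysis, and doing so usually raises the exponent, nearly closing the gap with similarly cut rest. Exceeding the uncut run therefore proves nothing about memory. The cause is unsettled and the rise can vary, so measure it yourselves.

Then compare like with like. String together each phase's fifty pieces, and fifty shuffled twelve-second pieces of rest. Fit all the fluctuation slopes over identical small scales. Contrast phases and materials one region at a time, because brain-wide averages bury the differences.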